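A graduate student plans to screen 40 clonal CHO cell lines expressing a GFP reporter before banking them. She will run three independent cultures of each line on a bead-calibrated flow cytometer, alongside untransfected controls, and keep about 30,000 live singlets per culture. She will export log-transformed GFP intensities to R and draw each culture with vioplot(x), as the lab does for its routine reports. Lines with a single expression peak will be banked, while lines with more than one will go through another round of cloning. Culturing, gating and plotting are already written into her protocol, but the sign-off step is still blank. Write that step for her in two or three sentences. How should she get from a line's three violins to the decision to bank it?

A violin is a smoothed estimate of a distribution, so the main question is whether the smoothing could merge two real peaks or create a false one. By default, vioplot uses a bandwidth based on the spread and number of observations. Does that guarantee enough resolution with 30,000 cells? Implementations differ, and she has not checked how much smoothing this one actually applies. Widely separated populations should survive it, but two equal populations about two and a half of their own standard deviations apart have only a shallow dip between them. Modest extra smoothing could fill that dip and draw one broad bulge. All three cultures pass through the same function, so their agreement would not expose the error, and a mixed line would be banked.

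The lines that look unimodal are therefore the ones that most need a closer look. She has enough cells for fine histograms, and false peaks from sampling noise are unlikely to recur across cultures.

Her step should read, “Whatever the violins show, plot each culture's log intensities as a histogram of about 100 bins and run Hartigan's dip test. Bank a line only if all three histograms show one expressing peak and no test rejects unimodality. Reclone it if two or more cultures fail, and repeat the measurement if only one does.”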